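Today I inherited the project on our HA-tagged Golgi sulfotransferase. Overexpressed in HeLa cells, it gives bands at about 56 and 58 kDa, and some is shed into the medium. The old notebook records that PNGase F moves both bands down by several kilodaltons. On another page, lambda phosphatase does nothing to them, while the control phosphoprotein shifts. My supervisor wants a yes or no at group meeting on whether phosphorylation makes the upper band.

It's tempting to say no, but the phosphatase has only ever seen this protein with its N-glycans on. They might disguise a small shift. They might also cover the phosphate, as might the folded protein. The control speaks to neither, so today's answer is "unresolved." What I'm missing is a lane treated with both enzymes.

I'll need fresh lysate, because our usual buffer contains phosphatase inhibitors. I'll keep the protease inhibitors and collect conditioned medium too. Each sample becomes four aliquots: buffer only, lambda only, PNGase F only, and PNGase F followed by lambda.

My order of work will be to heat in SDS, add NP-40 to protect the enzymes, remove the glycans, and then dephosphorylate with manganese present. All aliquots must go through every buffer and incubation, or I won't know what caused a difference. I'll run them next to each other, long enough to separate bands around 50 kDa.

Both bands will drop with PNGase F, which is beside the point. My answer lies in whether that lowered pair becomes a single band when lambda follows.

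If it does, or if lambda alone now merges them, I'll say "probably yes." Should PNGase F alone merge them this time, the difference is N-glycans. If they stay apart and both digests went to completion, I'll turn to cleavage, O-glycosylation or alternative initiation, while allowing for phosphate that lambda can't remove. Any pair in the medium gets its own verdict.

Losing the upper form to a protease could fool me, so I'll check that a merged band carries about the sum of the original two. An extra double digest with phosphatase inhibitors should keep its doublet. A Phos-tag gel of deglycosylated protein would be my follow-up.

The precedent is too slight for me to bet on collapse. Whatever I find will apply to our tagged construct, and the endogenous enzyme will need its own test.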